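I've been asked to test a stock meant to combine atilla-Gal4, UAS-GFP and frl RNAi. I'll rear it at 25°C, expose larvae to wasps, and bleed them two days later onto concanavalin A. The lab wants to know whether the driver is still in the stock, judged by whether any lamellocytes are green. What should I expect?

This pairs a late switch with a quickly formed cell. Blocking synthesis leaves existing protein in place, so a late start probably allows too little time for decay. In a lamellocyte shape screen, that risks false negatives. There I'd use Tep4-Gal4, which is active from the progenitor stage, stronger in lamellocytes, and spares plasmatocytes. I'd validate it with frl, Rac2 or Cdc42 RNAi, since WAVE or Arp2/3 knockdown leaves lamellocytes looking normal.

Some Frl may well survive in my cells too. But I'm asking only whether GFP appears, and leftover Frl can't change that. If driver and reporter are present, I expect green lamellocytes, whether their outlines are smooth or stellate. I'll bleed the stock as planned, image it beside a reporter-only sample, and record whether it fluoresces.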